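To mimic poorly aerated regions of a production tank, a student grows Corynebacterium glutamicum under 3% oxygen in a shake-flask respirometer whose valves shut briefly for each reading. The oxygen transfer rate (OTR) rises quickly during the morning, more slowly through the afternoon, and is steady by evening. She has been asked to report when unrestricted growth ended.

Unrestricted growth makes oxygen demand exponential, so ln(OTR) is linear in time. Supply capacity, however, is proportional to headspace oxygen. With only 3% available, respiration lowers that appreciably within each closure and from cycle to cycle. The ceiling thus sinks as demand climbs, which probably helps spread the sharp corner seen in air over hours, although cellular oxygen affinity may also contribute.

She should therefore report the time when ln(OTR) leaves its straight line. The evening plateau comes hours too late. If transfer is responsible, a fuller flask will bend sooner and level off lower.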